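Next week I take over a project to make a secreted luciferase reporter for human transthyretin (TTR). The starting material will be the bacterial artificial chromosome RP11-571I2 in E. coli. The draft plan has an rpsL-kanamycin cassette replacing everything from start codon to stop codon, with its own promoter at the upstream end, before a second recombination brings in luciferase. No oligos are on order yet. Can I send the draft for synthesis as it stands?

With its promoter upstream, the cassette would run with TTR. That is the design that fails in RP11-571I2, whereas turning it around gives stable clones. I don't have a mechanism to offer, but I can use the recipe without one.

I need the 50 sense-strand bases just ahead of the start codon and the 50 just past the stop codon. Going 5′ to 3′, my forward oligo gets the first arm and then the reverse complement of the 24 bases at the cassette's kanamycin end. My reverse oligo gets the reverse complement of the second arm and then the cassette's opening 24 bases, from the promoter end.

After recombination I'll select on kanamycin and chloramphenicol and amplify across each junction. A colony PCR won't show stability, so I'll move positives into DH10B, grow them again, and look for the right pulsed-field digest and sensitivity to streptomycin.

Luciferase still goes in along TTR's direction, since it needs the gene's promoter. I'll redraw just the cassette step and send that version for synthesis.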